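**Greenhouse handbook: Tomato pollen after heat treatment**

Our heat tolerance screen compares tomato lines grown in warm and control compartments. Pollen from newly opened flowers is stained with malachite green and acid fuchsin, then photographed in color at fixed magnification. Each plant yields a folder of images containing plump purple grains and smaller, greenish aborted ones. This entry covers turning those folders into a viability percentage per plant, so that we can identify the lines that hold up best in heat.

Most people first choose one minimum particle size, small enough to catch aborted grains, and use it for both the red channel (all grains) and the green channel (cytoplasm). That fails if viable grains bear small fuchsin-stained blobs, which are probably extruded cytoplasm. Blobs add to the green count alone and could make a sensitive line look tolerant. They are known in grapevine, so their importance in tomato needs checking here.

1. **Examine originals from every line and treatment.** Blobs may be common in one and absent in another, and consistent replicates cannot exclude them.
2. **Split the channels and threshold each independently.** Dilate, fill holes, erode, and run a watershed to obtain solid, separated objects.
3. **Measure aborted grains, viable grains, and blobs identified by eye.** Include all lines and both compartments, because areas from other species or optics will not transfer.
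4. **Put the red minimum beneath the smallest aborted grain.** Missing these grains would shrink the denominator.
5. **Put the green minimum just beneath the smallest viable grain in any group.** This is the decisive step. It rejects smaller blobs, while aborted grains are still counted in red.
6. **Allow broad maximum area and circularity limits.** Staining should decide viability, because size alone predicts it poorly.
7. **Score about 1,000 grains per plant, at roughly 30–280 per field.** This limits sampling noise and crowding. Pool the fields and take 100 × green / red.
8. **Overlay the detections, using both the low and raised green minimum.** Lost objects should be blobs or debris, and retained ones should be whole grains also found in red. This shows how much the filter matters in tomato.
9. **Validate against hand counts within each line and treatment.** Overall agreement can conceal one biased line. Where blobs are as large as viable grains, score by hand or test a rule requiring a matching red object.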